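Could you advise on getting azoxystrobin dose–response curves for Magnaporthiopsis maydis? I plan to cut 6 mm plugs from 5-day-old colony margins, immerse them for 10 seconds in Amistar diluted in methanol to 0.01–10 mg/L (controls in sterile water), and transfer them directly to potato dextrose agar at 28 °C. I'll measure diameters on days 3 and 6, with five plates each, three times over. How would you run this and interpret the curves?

The methanol is what catches my eye. Your treated plugs go into essentially neat solvent, while the controls go into water. Could ten seconds matter? I think so. The growing hyphae lie exposed on the plug's surface, and methanol disrupts membranes and denatures proteins very quickly. It also soaks into the agar and travels with the plug to the plate. Some buried hyphae may survive, but I'd expect delayed, erratic growth or none.

Might dipping itself be stressful too? A brief wetting is mild, and the controls get the same handling, so that cancels. The solvent injury doesn't, and it is the same at every dose. You would probably see strong inhibition even at 0.01 mg/L and a flattened curve, perhaps with some recovery by day 6. An EC50 calculated against water would overstate the fungicide's potency, however well the replicates agreed.

I'd dilute the Amistar in sterile water, since it is a suspension concentrate designed for that, and mix well before each dilution and dip. Your water control is then appropriate. A methanol-only control would reveal the damage, but couldn't rescue a curve from dead plugs.

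For a conventional EC50, I'd mix the fungicide into agar cooled to about 50 °C, at 0.01–10 mg/L in roughly threefold steps, and inoculate with undipped plugs. If you need the dip format, run a pilot first, because a plug carries little fungicide and you may need higher concentrations.

Keep your five plates and three independent runs. Subtract 6 mm from each diameter, express growth relative to that run's control, and fit a log-logistic curve per run. Use day 6 if the controls haven't reached the edge, with day 3 showing any early lag. Report dip results as dip concentrations, since they aren't comparable with values from amended agar.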